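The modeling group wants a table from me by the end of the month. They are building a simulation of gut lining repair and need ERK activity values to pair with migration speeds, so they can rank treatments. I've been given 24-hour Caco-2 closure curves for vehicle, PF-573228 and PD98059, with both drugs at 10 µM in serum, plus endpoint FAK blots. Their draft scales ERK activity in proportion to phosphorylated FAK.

A quick table built on that scaling could give the ERK response the wrong sign, and the treatment rankings would inherit the error. With PF-573228, Caco-2 cells can lose FAK phosphorylation and speed while gaining phospho-ERK. The gain can appear in an hour and reach about twofold after a day. Even a model with buffering would miss this if it capped ERK at baseline.

I can't simply enter an increase, either. Results differ among laboratories, and in some cell types phospho-ERK declines or doesn't budge. I need values from our cells.

First, I'll repeat the closure conditions, including the exact exposure schedule, and collect treated and vehicle samples at hours 1 and 24. One time point would make a changing response look constant.

Second, I'll blot FAK and ERK, phosphorylated and total, under all three treatments. MEK inhibition can increase FAK phosphorylation, which their one-way model also leaves out.

Third, each table entry will be the treated phospho/total ratio over the simultaneous vehicle ratio, with its uncertainty and a two-sided test. A small initial run will tell me how many repeats I need, especially for the noisy late ERK value.

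Fourth, I'll record pY397 as the evidence of FAK inhibition, so nobody discards a high-ERK row as a dosing failure.

Fifth, wherever the sign flips, I'll add intervening harvests and line them up with segments of the closure curves. PD98059 may suppress ERK only early, so pairing a whole day's movement with endpoint ERK could be badly misleading.

Finally, I'll challenge any overshoot with graded doses and a second, unrelated inhibitor. Agreement would argue for an on-target response. Until then, off-target action stays open, and any feedback loop they add must be labeled a hypothesis. The table will state the cell line, dose, density and serum level to which it applies.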